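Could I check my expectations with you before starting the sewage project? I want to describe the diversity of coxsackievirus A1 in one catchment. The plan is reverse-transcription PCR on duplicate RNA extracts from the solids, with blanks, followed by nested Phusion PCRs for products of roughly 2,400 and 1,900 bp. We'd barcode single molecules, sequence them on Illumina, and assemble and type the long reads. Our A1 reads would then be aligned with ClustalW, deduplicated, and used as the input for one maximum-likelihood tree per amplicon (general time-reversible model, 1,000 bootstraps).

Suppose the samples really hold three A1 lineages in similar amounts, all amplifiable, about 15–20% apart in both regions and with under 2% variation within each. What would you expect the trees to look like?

I'd expect each tree to show three tight clusters separated by long branches, each with bootstrap support near 100%. Your lineages differ at roughly 360–480 sites in the longer amplicon and 285–380 in the shorter, against fewer than about 50 within a lineage. Could using only your own sequences create that pattern? I can't see how, with a gap so large. Outside references would help root the trees and name the lineages, but those differences would remain whatever you added. Within each cluster, expect short branches with often weak support. Since you're deduplicating, the number of tips will reflect distinct sequences, so the clusters needn't be equal in size.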